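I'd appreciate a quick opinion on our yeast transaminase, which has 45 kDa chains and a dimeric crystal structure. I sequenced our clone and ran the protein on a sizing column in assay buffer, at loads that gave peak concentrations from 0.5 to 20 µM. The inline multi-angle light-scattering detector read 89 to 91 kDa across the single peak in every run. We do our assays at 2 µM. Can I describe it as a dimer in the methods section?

Your masses come from light scattering, so they do not depend on elution position. A whole-number match is unsafe when it rests on column calibration, because shape or dissociation can disguise another assembly, and a cysteine variant may differ from the crystal. You have weighed your own protein in its working buffer, and the mass stays constant across the peak and over concentrations that bracket your assay. Go ahead and divide 90 by 45. Report a dimer, stating the sequence, buffer, redox conditions and concentration range. No further experiment is needed.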